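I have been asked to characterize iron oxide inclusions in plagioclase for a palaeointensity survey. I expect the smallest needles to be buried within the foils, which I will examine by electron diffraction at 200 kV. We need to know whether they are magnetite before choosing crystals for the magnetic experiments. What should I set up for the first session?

I should test on a spare needle whether the beam clears the host's spots while sparing the oxide's. First patterns can mix in host reflections and double diffraction. Quartz reportedly fades around still-diffracting greenalite and siderite in a chert, but plagioclase may behave differently.

After recording host orientations, I will take timed patterns at constant tilt and flux, following known oxide reflections. If the feldspar clears and those survive without altered or new spacings, I will index the later patterns. Otherwise, I will use low-dose nanobeam diffraction on needles spanning the foil.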